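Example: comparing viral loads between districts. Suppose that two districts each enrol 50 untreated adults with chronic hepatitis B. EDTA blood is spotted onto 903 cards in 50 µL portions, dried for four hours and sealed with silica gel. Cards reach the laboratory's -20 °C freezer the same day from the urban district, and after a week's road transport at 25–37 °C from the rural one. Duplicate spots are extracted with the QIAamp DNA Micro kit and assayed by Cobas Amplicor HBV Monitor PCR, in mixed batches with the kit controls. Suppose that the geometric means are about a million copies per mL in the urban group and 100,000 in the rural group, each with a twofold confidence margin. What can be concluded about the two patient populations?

Let's start with what this assay was built for: serum or plasma, kept cold. It relies on intact target, a known input volume and little PCR inhibition, so we should ask whether dried blood supplies those.

The target matters most, because only the rural cards spent a week warm. Could that have destroyed their DNA? Liquid samples need cold largely because nucleases and hydrolysis work in water. We have dried these spots and sealed them with silica gel, which largely stops both. HBV's genome is also DNA packaged in a capsid, and PCR needs only a short stretch intact. To explain the gap, we would have to lose 90% of the targets in seven days, a half-life of about two days. That is implausible for dry DNA at 25–37 °C, and any loss should be small beside a tenfold difference.

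What about volume and inhibition? A 50 µL spot holds roughly 30 µL of plasma, extraction is incomplete, and haem can inhibit PCR. However, the column removes most haem, and both districts share the same extraction and mixed batches. These effects bear on absolute plasma-equivalent values, but largely cancel in our ratio. Plausible haematocrit differences would shift it by perhaps 10–20%.

So we can conclude that the urban patients really do have higher viral loads, about tenfold in geometric mean. Combining the two margins on the log scale gives roughly fourfold to 27-fold. The data don't tell us why, and extending the result to whole districts depends on how patients were recruited.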